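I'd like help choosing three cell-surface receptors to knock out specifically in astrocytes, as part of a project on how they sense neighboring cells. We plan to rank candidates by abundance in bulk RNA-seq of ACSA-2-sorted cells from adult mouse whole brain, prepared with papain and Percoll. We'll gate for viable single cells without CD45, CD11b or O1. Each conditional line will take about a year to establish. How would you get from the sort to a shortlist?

Build the ranking from ACSA-2-high cells only, and check neuronal and endothelial markers before choosing any receptor. Both sets of markers rise when ACSA-2-intermediate events are included, even with your gating. A receptor transcript from neurons or vessels could then enter your list, and you could spend a year deleting it from the wrong cell type. The poor survival of adult neurons doesn't rule this out, because their RNA only has to reach the collection tube.

Keep your viability, singlet and antibody exclusions, which remove weakly ACSA-2-stained oligodendrocytes and myeloid cells that bind antibody through Fc receptors. Within the remaining events, gate the high and intermediate populations separately and verify that they look different on forward and side scatter.

Next, run a small qPCR pilot on unsorted, high-only and high-plus-intermediate material, measuring astrocyte, neuronal and endothelial markers and recording recovery. The evidence is too limited to predict the size of the difference or the loss of astrocytes. Should both sorts deplete the unwanted markers poorly, review your preparation and gates before continuing.

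Sequence the high population from every mouse, using consistent criteria. In log2 transcripts per million, look for strong Aldh1l1, Slc1a2 and Aqp4, with very low Tubb3, Dcx, Reln, Pecam1 and Tie1. Also examine Snap25 and Syt1, since Dcx and Reln represent only some neurons, though typical values for that broader pair haven't been established in these sorts.

Now rank the receptors. The tighter gate leaves detectable neuronal and endothelial signal, so a low count for a gene abundant in those cells does not by itself show astrocyte expression. If you draw on any libraries collected with a broad gate, give them the same marker check and confirm neuronal or vascular candidates independently.

Choose your three from the high-only libraries once both marker sets are confirmed low.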